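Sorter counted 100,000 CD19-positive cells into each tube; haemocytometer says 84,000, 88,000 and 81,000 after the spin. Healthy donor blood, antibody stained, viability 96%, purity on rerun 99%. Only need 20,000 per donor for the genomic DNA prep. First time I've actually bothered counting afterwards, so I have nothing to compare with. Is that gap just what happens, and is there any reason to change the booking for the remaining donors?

Yes, that gap is normal, and I'd leave the booking as it is. You recovered 81 to 88% after a spin, which is good and consistent between tubes. The sorter counts the events it tried to deposit, a few cells miss the liquid or stay behind on the plastic or in the supernatant, and a haemocytometer count can easily be out by 10% anyway.

With 96% viability and 99% purity, nothing needs fixing. Even your lowest tube holds four times what you need, and at about 6 pg per cell it contains roughly 480 ng of DNA before extraction losses.

Keep collecting 100,000 per donor. The pellet will be almost invisible, so mark the side of the tube where it should sit and leave a little liquid behind when you aspirate.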